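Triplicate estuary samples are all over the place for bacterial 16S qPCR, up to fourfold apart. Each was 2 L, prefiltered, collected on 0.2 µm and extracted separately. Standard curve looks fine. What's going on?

I'd look first at the prefiltration. Many estuarine bacteria ride on particles, and a loading prefilter traps progressively more free cells too, so small differences in silt or clogging change what reaches the 0.2 µm membrane. Next most likely are variable extraction recovery and inhibition by humics, neither of which a clean standard curve tests.

Start with the extracts you have. Run each neat, at 1:10 and at 1:100 on one plate, and measure DNA by fluorescence. A tenfold dilution should add about 3.3 cycles. If it adds less and the corrected values converge, it's inhibition, so dilute or clean up the DNA. If copies track DNA yield, the spread arose during sampling or extraction. If technical replicates differ by more than about half a cycle, sort out pipetting first.

Next time, split one well-mixed carboy three ways, mixing between pours, since separate grabs can really differ with the tide or a stirred bottom. For total bacteria, skip the prefilter and collect 250 to 500 ml. For the free-living fraction, use that smaller volume and a fresh prefilter each time. Standardise bead beating and add a known spike before lysis, with its own assay, to measure recovery.

If you kept the prefilters, extract them as well. Totals that agree across both fractions would confirm the prefilter as the culprit.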